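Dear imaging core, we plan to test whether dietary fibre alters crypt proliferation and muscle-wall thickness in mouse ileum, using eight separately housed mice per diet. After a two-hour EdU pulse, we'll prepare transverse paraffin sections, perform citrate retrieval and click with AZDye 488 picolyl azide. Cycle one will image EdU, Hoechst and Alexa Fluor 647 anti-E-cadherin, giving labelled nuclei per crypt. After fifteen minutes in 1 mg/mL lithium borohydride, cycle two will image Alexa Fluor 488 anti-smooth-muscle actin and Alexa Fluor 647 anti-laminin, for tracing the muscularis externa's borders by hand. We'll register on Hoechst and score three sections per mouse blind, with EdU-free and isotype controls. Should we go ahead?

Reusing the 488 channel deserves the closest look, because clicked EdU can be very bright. A clicked dye cannot be assumed to bleach as antibody conjugates do, so suppose all of it survives borohydride. Would either measurement change?

Every labelled nucleus would reappear in the actin image. That would be serious if the second stain were a nuclear marker such as Ki-67, because EdU-positive cells would look double-positive whatever their biology. Here, however, the target is a continuous muscle band traced by hand, while EdU marks discrete nuclei, overwhelmingly in crypts on the other side of the submucosa. Even at full brightness, they should not shift its borders. Any residual E-cadherin at 647 is likewise confined to epithelium. The proliferation count comes from cycle one, before either channel is reused, so the later stains cannot contaminate it.

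Neither result depends on removing the EdU signal. Go ahead as planned.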